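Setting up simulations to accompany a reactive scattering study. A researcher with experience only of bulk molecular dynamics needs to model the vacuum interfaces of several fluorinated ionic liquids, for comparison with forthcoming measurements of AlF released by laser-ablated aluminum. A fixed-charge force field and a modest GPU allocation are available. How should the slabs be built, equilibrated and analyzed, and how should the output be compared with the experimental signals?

Simulate each liquid as a free-standing slab, calculate its fluorine exposure, and compare exposure ratios with AlF ratios among liquids sharing an anion. Across anions, yield can differ about tenfold at similar exposure, so each anion needs its own measured reference.

1. Equilibrate about 800 ion pairs in bulk at constant pressure, checking that the density is within a few percent of experiment. Aim for a cross section near 6 by 6 nm and a thickness of 8 to 10 nm, or more for long chains.
2. Make molecules whole, then triple the box length along the surface normal. Switch to constant volume, since a barostat would collapse the gap. Use particle mesh Ewald with a slab correction, a 2 fs step with bonds to hydrogen constrained, and consistent dispersion treatment without bulk tail corrections.
3. Anneal near 500 K for 10 to 20 ns, cool gradually to the experimental temperature, and discard at least another 30 ns. Collect about 100 ns from each of three independent starts. Slow relaxation is the main trap, so check that both faces agree, the center has bulk density and surface composition has stopped drifting.
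4. Recenter the frames and calculate density profiles, orientations and fluorine's fraction of the solvent-accessible area, counting both faces. Start with a probe radius near 0.2 nm and check that the ranking survives radii from 0.15 to 0.25 nm. Keep chemically different fluorines separate and exclude internal cavities.
5. For each anion, plot measured AlF ratios against exposure ratios, with uncertainties from the independent runs. Also plot them against bulk fluorine concentration, which may fit better. Compare arrival profiles and rotational distributions before treating signal ratios as yields.

Even with one anion, expect trends rather than exact agreement, because the model contains no reaction probabilities and fast aluminum may penetrate below the outermost atoms. Counting fluorine within several depths of the instantaneous surface tests the latter possibility.

Across anions, even the ranking can fail. Triflate gives far less AlF than bistriflimide from similarly exposed CF₃ groups, while tetrafluoroborate roughly matches bistriflimide with much less exposure. A yield far below both surface and bulk predictions probably reflects competing reactions or AlF loss, though the mechanism is uncertain. Have it checked with independently sourced liquid, and don't tune the force field to match it.

Take one well-characterized liquid through everything first, checking its surface tension and the GPU cost. If time is short, run all the liquids near 400 K and check two at the experimental temperature.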